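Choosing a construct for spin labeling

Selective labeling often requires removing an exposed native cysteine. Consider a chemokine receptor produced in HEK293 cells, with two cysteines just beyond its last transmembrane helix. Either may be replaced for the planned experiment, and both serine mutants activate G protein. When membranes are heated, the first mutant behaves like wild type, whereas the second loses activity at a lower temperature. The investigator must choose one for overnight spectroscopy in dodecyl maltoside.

Declaring the first mutant the winner could send the less stable protein to the spectrometer. Losing palmitate can be harmless in membranes yet severely destabilizing in detergent, while a membrane-destabilized mutant may purify well. Purify both mutants and wild type into the final detergent with matched additives, heat them, and rank by background-subtracted activity divided by starting activity. Locate palmitate by tandem mass spectrometry of unreduced digests, seeking 238.23 Da added to cysteine, and preserve that residue. How often rankings reverse is unknown, so each receptor needs its own comparison.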